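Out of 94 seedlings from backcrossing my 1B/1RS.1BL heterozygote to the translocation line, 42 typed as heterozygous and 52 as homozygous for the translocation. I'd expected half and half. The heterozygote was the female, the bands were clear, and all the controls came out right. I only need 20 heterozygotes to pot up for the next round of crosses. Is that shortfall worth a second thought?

No, 42 to 52 is an ordinary result for a 1:1 ratio. You expected 47 of each, and the standard deviation with 94 seedlings is just under five, so you are only about one standard deviation out. Chi-square is 1.06 with one degree of freedom, and chance alone gives a split at least this uneven about one time in three. Anything from roughly 38 to 56 heterozygotes would have been unremarkable.

With clear bands and correct controls, there is no reason to retype anything or sow more. Pot up 20 healthy heterozygotes, keep four or five spares until they have established, and carry on with your crosses.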